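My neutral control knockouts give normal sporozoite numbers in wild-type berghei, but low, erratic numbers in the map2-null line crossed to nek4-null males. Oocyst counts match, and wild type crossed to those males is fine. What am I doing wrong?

Probably nothing at the bench. The map2-null background is the likeliest culprit, since your knockouts and the males both work without it. Despite normal blood growth, it is not reliably neutral after fertilisation. Impaired sporozoite development is the suspected reason, and would fit your normal oocyst counts.

Switch to a hap2-null female donor and validate it through to glands first. If each mutant carries one background and one target barcode, the background should stay near 50% of reads in every blood, oocyst and gland replicate. Treat any hits from the map2 background as provisional.

To confirm the cause, cross the untransfected map2-null parent to the same males, alongside an independently made map2-null and your wild-type cross. Count midgut sporozoites per oocyst around day 14 and gland sporozoites around day 21 to separate poor formation from poor invasion.

If both nulls fail, the deletion itself is the likely problem. If only your clone fails, it probably acquired a defect during cloning or passage, and you could remake it in recently transmitted parasites. If neither fails, suspect the extra transfection and passage, and rebuild the controls from early stock.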